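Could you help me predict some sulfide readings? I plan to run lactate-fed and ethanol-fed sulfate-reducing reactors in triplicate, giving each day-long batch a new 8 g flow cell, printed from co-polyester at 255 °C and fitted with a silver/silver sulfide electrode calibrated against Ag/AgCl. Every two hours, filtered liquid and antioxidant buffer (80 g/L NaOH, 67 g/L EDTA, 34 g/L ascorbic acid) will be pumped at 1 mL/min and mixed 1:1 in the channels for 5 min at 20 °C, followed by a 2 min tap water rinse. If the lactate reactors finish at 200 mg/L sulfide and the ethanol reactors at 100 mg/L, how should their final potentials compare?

At 20 °C, a sulfide electrode shifts by about −29.1 mV per decade, so a twofold difference gives 29.1 × 0.301, or 8.8 mV. The equal dilution cancels, provided that both mixtures have similar alkalinity.

The buffer contains 2 M NaOH. Neutralising the EDTA and ascorbic acid and mixing 1:1 leaves roughly 0.5 to 0.7 M hydroxide. Sulfide contributes only about 3 or 1.6 mM after mixing, while bicarbonate, more abundant with lactate, might consume a few tens of millimolar. The resulting difference should be under about a millivolt.

Alkali also hydrolyses polyester, and 8 g contains roughly 70 to 80 mmol of ester groups, against about 3 to 7 mmol of free hydroxide per reading. Only the channel surface is exposed, however. Consuming even a tenth of that hydroxide would require dissolving roughly 30 to 70 mg in five minutes, or tens of micrometres from 10 cm² of wall. Attack at 20 °C should be far slower. Each cell sees only about an hour of flowing alkali, with rinses between readings, so leaks have little time to develop before replacement.

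Rinse water could dilute the next sample, but 5 to 10 mL passes through channels likely to hold around a millilitre or less, which should clear it before the final reading.

The lactate reactors should therefore finish about 9 mV more negative than the ethanol reactors. Each electrode's own calibration should be applied, since offsets between electrodes could be comparable to that gap.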